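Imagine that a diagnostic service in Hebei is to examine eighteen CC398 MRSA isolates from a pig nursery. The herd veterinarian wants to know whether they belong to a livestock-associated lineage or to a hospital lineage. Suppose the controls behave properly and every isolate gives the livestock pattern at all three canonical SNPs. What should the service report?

Question 1. When can this test give a misleading idea of host association?

It can mislead when a "human" call is taken as a source. The SNPs mark only the classic livestock branch, so a separate, mostly animal clade in China gets the same call as hospital MRSA. Such calls need a tree with regional animal and human genomes, supported by screening for immune evasion genes and tet(L).

Question 2. Does that difficulty affect these eighteen isolates?

It does not, because all of them have the livestock pattern. That pattern correctly identifies the classic livestock lineage, which also occurs in Chinese pigs. Both the regional animal clade and the Chinese hospital clade would have typed as human, so neither is a candidate here.

Question 3. Is more work needed before answering the veterinarian?

No, the SNPs have answered the question, and a tree or gene screen is unnecessary for this purpose. The service should report all eighteen isolates as classic livestock-associated CC398 MRSA and release the result as usual.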